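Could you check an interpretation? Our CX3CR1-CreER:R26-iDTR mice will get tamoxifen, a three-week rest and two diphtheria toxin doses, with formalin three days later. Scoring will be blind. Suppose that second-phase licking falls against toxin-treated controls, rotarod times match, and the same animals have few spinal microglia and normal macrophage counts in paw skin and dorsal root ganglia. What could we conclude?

Reply. Whenever one marker picks the cells, others bearing it can be mistaken for the target. Beads meant to isolate astrocytes also capture myelin-lineage cells, probably through a shared antigen.

Your equivalent would be ganglion macrophages, which die despite the three-week rest and whose absence could exaggerate the microglial role. But they would have to be missing during testing. Their numbers return by day 3, and your supposed counts confirm that, as the licking pattern alone could not.

Take the usual reading, with no extra group. The result would support a contribution from microglia, in brain or cord, though counts cannot speak for how the returning macrophages function.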